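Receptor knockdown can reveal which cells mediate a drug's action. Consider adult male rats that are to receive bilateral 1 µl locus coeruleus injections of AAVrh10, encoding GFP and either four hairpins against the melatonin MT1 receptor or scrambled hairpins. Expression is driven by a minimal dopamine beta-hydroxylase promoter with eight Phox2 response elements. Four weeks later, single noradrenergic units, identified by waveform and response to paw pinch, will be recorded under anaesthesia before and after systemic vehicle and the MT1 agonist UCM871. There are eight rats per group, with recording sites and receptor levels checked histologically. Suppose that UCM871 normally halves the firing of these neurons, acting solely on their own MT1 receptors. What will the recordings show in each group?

The comparison depends on what separates the groups besides MT1. Surgery, capsid, GFP, hairpin load and anaesthesia are shared, and each unit is measured against its own baseline and vehicle response. One error that might not cancel is spread beyond the locus coeruleus, since only the active hairpins would remove MT1 from neighbouring cells. A microlitre probably will spread, but the promoter largely confines expression to Phox2-expressing neurons. More decisively, the drug is stipulated to act solely through the recorded neurons' own receptors, so knockdown elsewhere cannot remove any part of its action.

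A second possible asymmetry is that losing MT1 could raise baseline firing by relieving tonic inhibition, altering which units are sampled. To create a false result, this would have to make noradrenergic cells unrecognisable or drive them beyond the reach of inhibition. Neither is likely, since waveform and the pinch response do not depend on MT1, and responses can be expressed relative to baseline.

Finally, the electrode does not select for transduced cells, so some units will retain receptors. This would hide the effect only if transduction or silencing were poor, which is unlikely with direct injection and four weeks of expression and would show in the histology.

In scrambled rats, UCM871 should therefore reduce firing to about half of baseline. In knockdown rats, the inhibition should be markedly blunted, approaching zero in well-silenced neurons, with some residual response in cells that escaped. Vehicle should do little in either group. The difference would correctly point to MT1 on the noradrenergic neurons.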